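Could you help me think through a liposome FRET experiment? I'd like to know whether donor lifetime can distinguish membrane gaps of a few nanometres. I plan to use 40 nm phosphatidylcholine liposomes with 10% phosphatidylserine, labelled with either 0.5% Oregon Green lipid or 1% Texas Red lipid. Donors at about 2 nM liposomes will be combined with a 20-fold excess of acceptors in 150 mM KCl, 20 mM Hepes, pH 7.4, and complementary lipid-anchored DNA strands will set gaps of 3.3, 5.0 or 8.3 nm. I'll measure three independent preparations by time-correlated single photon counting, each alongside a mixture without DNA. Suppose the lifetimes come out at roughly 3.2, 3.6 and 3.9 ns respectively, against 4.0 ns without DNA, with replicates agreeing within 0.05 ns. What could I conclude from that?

Let's start by turning the lifetimes into apparent transfer efficiencies. Taking one minus the ratio to 4.0 ns, we get 20%, 10% and 2.5%. This dye pair has a Förster radius of roughly 5 to 6 nm, so we expect substantial transfer at the two shorter gaps and little at the longest. We also expect modest averages, because donors on the inner leaflet or away from a contact contribute little. Free acceptor liposomes at 40 nM are a few hundred nanometres apart, and the mixture without DNA covers their background effect.

Could we be counting attached liposomes instead of sensing gaps? More neighbours do give more quenching, but explaining the whole trend would take about eight times as many at 3.3 nm as at 8.3 nm. With comparable DNA loading, stable duplexes and the same large acceptor excess, we should get similar coverage, and longer tethers should, if anything, reach partners more easily. Small differences could bend the curve, but are unlikely to create it.

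We might also wonder about lipid mixing, since DNA that zips membranes together can promote fusion. Extensive mixing would quench strongly, and a small fused fraction could add to the shortest-gap signal. However, tethers acting as spacers between negatively charged membranes, without divalent cations, make that an unlikely main cause. Recovery towards 4.0 ns after releasing the tethers would confirm it directly.

So we can conclude that donor lifetime distinguishes these three designed gaps. The steps of 0.4 and 0.3 ns are well beyond the 0.05 ns spread, with useful sensitivity around 3 to 5 nm. The 8.3 nm point is only 0.1 ns from baseline, putting it near the detection limit. We should use the results as an empirical calibration for this liposome size, labelling and tether density, because the single-pair Förster equation would not give the gap from these averaged lifetimes.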